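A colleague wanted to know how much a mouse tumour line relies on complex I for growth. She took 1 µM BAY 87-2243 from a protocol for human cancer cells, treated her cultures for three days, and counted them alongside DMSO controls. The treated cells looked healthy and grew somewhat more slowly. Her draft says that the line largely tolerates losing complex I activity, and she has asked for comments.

The draft needs evidence that complex I was fully blocked. Mouse cells can require roughly twenty times as much of this compound as human cells, and growth can slow while much respiratory capacity remains. That estimate rests on few lines, so she should measure her own.

I would ask for an oxygen consumption titration reaching at least 20 µM. After the baseline, she should add inhibitor or vehicle, oligomycin, separately optimized FCCP, and finally rotenone with antimycin A. She should subtract the final rate from each FCCP rate, divide treated by vehicle, and take the lowest dose giving nearly zero.

If that dose seems alarmingly high, the test is whether it affects cells lacking the target. She should treat parental and isogenic NDUFS3 knockout cells for 72 hours with pyruvate and uridine. A specific dose leaves knockouts growing like their own vehicle controls. In permeabilized parental cells, it should also stop ATP synthesis from pyruvate and malate while sparing synthesis from succinate. Growth at that dose will answer her question.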